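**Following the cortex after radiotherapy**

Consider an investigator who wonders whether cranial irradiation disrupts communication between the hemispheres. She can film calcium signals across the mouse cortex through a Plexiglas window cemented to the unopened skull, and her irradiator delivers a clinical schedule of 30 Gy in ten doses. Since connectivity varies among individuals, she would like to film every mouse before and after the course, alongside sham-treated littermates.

She should give up the first film. Radiation can spoil an installed window's optics, and poorer signal pulls correlations toward zero, imitating disconnection. This happens only with treatment, so neither earlier films nor shams account for it.

The sound order is to randomize littermates, complete radiation or sham anesthesia, and install all windows after recovery. She then compares the cohorts at equal animal and window ages.

The evidence is limited and may not apply to glass or lower doses. Anyone needing a baseline should first verify, in living mice, that exposed and unexposed windows remain equally clear throughout follow-up.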